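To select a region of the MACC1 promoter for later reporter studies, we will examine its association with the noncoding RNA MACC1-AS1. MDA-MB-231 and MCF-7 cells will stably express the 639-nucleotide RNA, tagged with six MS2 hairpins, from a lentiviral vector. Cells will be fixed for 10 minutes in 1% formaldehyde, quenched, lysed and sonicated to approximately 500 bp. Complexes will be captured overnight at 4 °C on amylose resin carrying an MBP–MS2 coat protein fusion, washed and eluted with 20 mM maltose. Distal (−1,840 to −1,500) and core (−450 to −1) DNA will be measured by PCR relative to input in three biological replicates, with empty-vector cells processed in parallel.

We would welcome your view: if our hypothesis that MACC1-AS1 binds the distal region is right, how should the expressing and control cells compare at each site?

I start from what the PCR detects, which is promoter DNA retained on the resin, whether through the tagged RNA or through nonspecific sticking. Empty-vector cells meet the same resin and fusion protein, so without an RNA association I would expect similarly low recovery in both groups.

Could overexpression or the hairpins create an association? Abundant RNA can crosslink to chromatin incidentally, but that should raise both regions. To mimic the hypothesis, it would have to favour the distal site substantially, and I see no particular reason for hairpins to do so. Excess RNA could exaggerate occupancy, which limits claims about natural levels but matters little for choosing a reporter fragment.

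I also wonder whether distal binding would carry core DNA along. The regions are over 1 kb apart, so fragments of about 500 bp should rarely span both, and spillover should be slight.

If the hypothesis is right, I expect clearly higher input-normalised distal recovery in expressing cells than in empty-vector cells in both lines, with core recovery near background in both groups. That would justify taking −1,840 to −1,500 into reporter studies, bearing in mind that formaldehyde captures protein-mediated as well as direct association.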